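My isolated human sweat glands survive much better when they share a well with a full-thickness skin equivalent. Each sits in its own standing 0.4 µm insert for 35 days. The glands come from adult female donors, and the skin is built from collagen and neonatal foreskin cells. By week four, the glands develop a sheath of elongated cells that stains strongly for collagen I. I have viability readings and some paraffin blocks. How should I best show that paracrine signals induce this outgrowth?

First find out whether the sheath came from the glands. Fibroblasts from a collagen-based tissue can get into the next insert in roughly three weeks and bury its contents in cells and matrix. Buried specimens can remain viable, and neither elongated shape nor collagen I separates newcomers from native outgrowth. Support for this is limited to microscopy without lineage tracing, and other labs report mixed results, so treat it as something to test in your wells.

1. Use your sex mismatch. This matters most. Run X/Y FISH on the blocks, including the sheath, with skin equivalent as the positive control and unexposed glands as the negative. Y-bearing cells came from the skin. Score many nuclei, since sectioning can remove a signal.

2. In the next run, keep that mismatch and include both glands beside cell-free gel and skin beside an empty insert. Cells in the empty insert prove crossover. A clean one is inconclusive, as glands might attract cells.

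3. Look at the glands, insert walls and well bottom at least weekly. If visibility is poor, fix spares near days 14 and 21. Note whether the survival advantage appears before any incoming cells do.

4. On day 35, image the glands undisturbed, since lifting or rinsing could remove the evidence. Apply a nuclear stain to both membrane faces and the well bottom, and repeat the FISH before interpreting whole-sample viability.

5. State how many wells out of the total showed crossover, and present the effect both including and excluding them. If you find it, switch to hanging inserts or change plates at every feed, then verify that the change worked.

6. Feed separate glands filtered skin-conditioned medium. Reproducing the benefit supports contact independence. Failure leaves the question open, because the factors may decay or require signals from the glands.

For now, your defensible claim is that co-culture improved survival, with contact not excluded and the sheath's origin undetermined.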